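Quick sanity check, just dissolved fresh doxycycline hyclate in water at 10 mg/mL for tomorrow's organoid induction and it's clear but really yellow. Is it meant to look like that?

Yes, that's how it should look. Doxycycline hyclate is a yellow powder and gives a clear, distinctly yellow solution at 10 mg/mL, so you're fine for tomorrow.

Pass it through a 0.22 µm filter if you haven't already, and freeze small aliquots at -20°C, protected from light. Tomorrow's aliquot can sit in the fridge overnight wrapped in foil. Replace a stock if it turns brown or cloudy.

For a typical final concentration of 1 µg/mL, you need a 1:10,000 dilution, which is easiest in two steps: dilute 1:100 in medium just before use, then add 10 µL of that per mL. If the induction runs for several days, refresh the dox medium about every 48 hours.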